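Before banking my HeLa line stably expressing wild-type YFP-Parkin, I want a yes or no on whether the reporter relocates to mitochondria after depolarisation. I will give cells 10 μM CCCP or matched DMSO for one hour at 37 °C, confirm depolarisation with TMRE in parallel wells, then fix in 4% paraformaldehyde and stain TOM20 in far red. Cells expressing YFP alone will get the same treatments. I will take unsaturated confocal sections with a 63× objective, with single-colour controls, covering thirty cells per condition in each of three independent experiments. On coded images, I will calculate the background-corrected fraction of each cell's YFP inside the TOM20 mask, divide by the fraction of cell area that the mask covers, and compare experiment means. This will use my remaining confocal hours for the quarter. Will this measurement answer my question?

An hour in 10 μM CCCP is normally ample for PINK1 to accumulate on mitochondria and recruit wild-type Parkin. HeLa cells have little or no Parkin of their own but retain PINK1, so a working reporter should shift markedly from a diffuse distribution. If the CCCP were inactive, the TMRE wells would tell me, and I would not wrongly blame the line.

The mask needs more thought, because the treatment changes the structure I am using as a reference. Depolarised mitochondria fragment and begin to cluster, which alters the area they cover. Dividing the YFP fraction by the area fraction accounts for this, since evenly distributed protein scores about one whatever the mask's size. Exclusion from the nucleus could lift the baseline somewhat, but that also applies in DMSO. Confocal sectioning limits the effect of cell thickness, and YFP alone will reveal any apparent enrichment caused by changes in shape.

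Could Parkin destroy the TOM20 signal before I image it? It does promote degradation of outer membrane proteins, and after many hours that could erase the very mitochondria that recruited it. At one hour, though, I expect enough TOM20 to remain to outline them. Modest dimming would be unlikely to conceal so large a redistribution, so I see little gain in validating another marker. Bleed-through is also a small concern with YFP and a far-red dye, and the single-colour controls check it directly.

Expression will vary among cells, but a fraction of each cell's own signal largely cancels brightness, provided the images are unsaturated, as planned. Coding protects the analysis from my expectations, and comparing experiment means avoids treating ninety cells as ninety independent trials. Three experiments would be thin for a subtle effect, but should be enough for this one.

A consistent rise with CCCP in YFP-Parkin cells, absent with YFP alone, will mean yes, and no rise despite depolarisation will mean the line fails this check. I am confident enough to spend the remaining confocal hours on the measurement unchanged.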